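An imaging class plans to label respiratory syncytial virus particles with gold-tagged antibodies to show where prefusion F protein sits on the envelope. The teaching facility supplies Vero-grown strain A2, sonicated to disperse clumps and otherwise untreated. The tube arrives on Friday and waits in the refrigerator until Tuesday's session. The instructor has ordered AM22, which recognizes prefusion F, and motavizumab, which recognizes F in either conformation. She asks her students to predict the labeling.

**1. What will label?**
Motavizumab should bind, but expect AM22 near background. Untreated F refolds spontaneously. Sonicated stocks start with little prefusion F, and three refrigerated days remove nearly all of it.

**2. Would fixing on Tuesday help?**
No, because refolding is irreversible.

**3. What should the instructor request?**
She needs unsonicated particles, harvested cold around 60 hours after infection, and used that day or fixed immediately. About 0.05% formaldehyde for 12–24 hours at room temperature is a starting point. Too little permits decay and too much destroys binding. Evidence is limited, so she should test neighboring concentrations with both antibodies.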